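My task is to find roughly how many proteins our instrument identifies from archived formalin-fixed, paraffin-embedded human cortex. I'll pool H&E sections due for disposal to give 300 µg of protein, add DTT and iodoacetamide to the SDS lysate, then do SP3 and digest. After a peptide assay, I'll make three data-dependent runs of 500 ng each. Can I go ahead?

I'd be running reactions with staining residues still present, and such leftovers can depress what a preparation delivers. That may well happen here. Alkylating H&E lysate before clean-up can remove up to 80% of the yield, probably through eosin, and washing on the beads first prevents it. With a tiny specimen, or a question about yield, that would matter.

To spoil my answer, though, the loss must leave me short of peptide, since identifications stay similar at equal injected amounts. I need 1.5 µg. Even if ordinary recovery were only a quarter, and I then lost four fifths of that, I'd have 15 µg.

That is ten times what I need. I'll run the plan as written, inject 500 ng each time and report the identification count.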